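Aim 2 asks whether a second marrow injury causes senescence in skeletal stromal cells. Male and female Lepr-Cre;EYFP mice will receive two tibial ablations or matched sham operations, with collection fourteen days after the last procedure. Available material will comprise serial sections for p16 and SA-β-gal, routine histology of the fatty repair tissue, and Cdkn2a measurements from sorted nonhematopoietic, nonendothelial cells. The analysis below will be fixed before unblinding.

Adipocytes and stroma will be scored separately, because injury-induced adipocytes inherit EYFP and may carry most of the staining. Using perilipin and LepR co-stains in z-stacks, we will classify EYFP cells as adipocytes, perilipin-negative LepR-positive stroma, or other. For each animal and class, we will report cell density, the fraction that is marker-positive, and the share of all positives, against same-sex shams. A claim of stromal senescence will require at least an increased positive fraction within stroma. Sorted-cell qPCR will not determine attribution, since that mixed population lacks most mature adipocytes.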